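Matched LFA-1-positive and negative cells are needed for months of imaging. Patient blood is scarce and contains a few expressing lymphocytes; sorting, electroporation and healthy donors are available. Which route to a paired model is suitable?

I would knock out ITGB2 in healthy donor T cells by Cas9 RNP electroporation, pairing them with control-edited cells from the same donor. The patient's expressing cells are probably revertant memory clones, which may fail to expand even after sorting and differ from the negative cells in much more than LFA-1.

Activate with CD3/CD28 beads for 48 hours, remove the beads, and electroporate about one million cells with 40 pmol Cas9 and 100 pmol guide. Test two or three early coding exon guides alongside a safe-harbour control. Expand in about 100 IU/ml IL-2, then sort both arms five to seven days later with a non-blocking CD18 antibody. Confirm loss of surface CD11a and ICAM-1 adhesion.

Freeze many paired vials around days 10 to 14, ideally from three donors. Thaw them together, rest overnight and recheck expression before imaging, since months of continuous culture would let the pair drift apart. Imaging both in one chamber, with dyes swapped between runs, removes much of the technical variation.

Target ITGAL instead if other beta-2 integrins must remain intact, and sort on CD11a. Knockout and rescued Jurkat cells are better if unlimited supply matters more than normal migration. If the patient's genotype is the question, expand their negative cells and correct the mutation, or add the affected gene (ITGB2 or ITGAL) by lentivirus, with uncorrected or empty vector controls. Otherwise, save that blood to confirm your key result in uncultured cells.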